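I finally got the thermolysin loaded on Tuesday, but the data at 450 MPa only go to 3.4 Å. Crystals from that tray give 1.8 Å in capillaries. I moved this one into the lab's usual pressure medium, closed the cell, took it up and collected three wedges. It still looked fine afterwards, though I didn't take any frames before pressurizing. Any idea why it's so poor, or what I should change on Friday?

I'd suspect the transfer into the lab's medium first. A mismatch with the mother liquor can ruin diffraction without changing a crystal's appearance, and thermolysin needs calcium and has strongly salt-dependent solubility. Without starting frames, though, you can't separate that from pressure damage.

Before Friday, if possible, soak one crystal in that medium for as long as Tuesday's loading took and shoot it in a capillary. If it is poor, use the solution that works in your capillaries, keeping a few millimolar calcium. If you must use the lab's medium, exchange into it in three or four steps.

On Friday, load quickly to avoid drying and take a few frames before pressurizing. Smeared spots at that stage point to handling. Sharp but weak spots suggest absorption and background from the cell, so check centering, match the beam to the crystal and expose longer. If it starts well, climb in 50 MPa steps, waiting five to ten minutes and taking a frame or two each time. Collect a dataset around 200 MPa as insurance, and if the spots deteriorate higher up, back off a step and collect there. If the cell volume also breaks from its trend, suggesting a transition, holding a fresh crystal overnight well below that pressure before climbing may help it stay ordered.

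You can also compare Tuesday's first and last frames now. If the first were much better, radiation damage contributed, so reduce the dose and translate between wedges.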